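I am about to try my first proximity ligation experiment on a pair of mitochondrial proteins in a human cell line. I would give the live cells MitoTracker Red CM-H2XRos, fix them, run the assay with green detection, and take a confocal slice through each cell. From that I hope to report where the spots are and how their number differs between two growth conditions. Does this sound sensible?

What stands out is that your counts would come from cells loaded with MitoTracker before fixation. Bench experience with that dye in HCT116 cells is that stained samples show fewer spots, though the size of the drop is unknown. The dye might interfere with amplification. Comparing stained slices with unstained whole-cell projections could also account for part or all of it. Separate coverslips are a practical precaution in either case, although they have not been shown to count better.

Seed two sets for each condition. Give one 500 nM dye for 30 minutes, which leaves enough spots to locate, and leave the other unstained. Fix both in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and run the assay together, including dye-free controls without one primary antibody.

For numbers, collect whole-cell stacks of the unstained set, make maximum projections, apply a single threshold from the controls, and divide spots by nuclei. Measure mitochondrial content too, and if it differs, also report mean spots divided by mean content per cell.

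Keep your stained slices for showing location, and compare the growth conditions using the dye-free projections.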